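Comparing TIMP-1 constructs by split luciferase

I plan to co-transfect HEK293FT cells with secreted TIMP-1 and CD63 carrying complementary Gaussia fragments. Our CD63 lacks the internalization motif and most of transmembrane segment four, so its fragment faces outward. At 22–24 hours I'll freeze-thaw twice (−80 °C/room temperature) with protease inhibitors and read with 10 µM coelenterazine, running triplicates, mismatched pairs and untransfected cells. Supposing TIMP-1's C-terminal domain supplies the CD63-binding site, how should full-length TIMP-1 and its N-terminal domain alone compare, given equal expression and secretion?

Split reporters work most simply with soluble partners that fold independently and meet mainly because they bind. Your proteins pass through the secretory pathway and one sits in a membrane, so it is worth checking whether those conditions still hold. Gaussia itself suits this setting, since it is naturally secreted, forms disulfides and needs no ATP.

The first question is whether the shortened proteins fold. TIMP-1's N-terminal domain is an autonomous unit with its own three disulfides, and equal secretion argues against gross misfolding. CD63 is less certain, because removing most of the fourth helix frees one end of its large extracellular loop and may increase retention in the endoplasmic reticulum. The loop retains its stabilising disulfides, however, and both TIMP-1 constructs face the same receptor. Partial misfolding would shrink your signal window, but it would take nearly complete loss of binding to erase the comparison.

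The second is proximity without binding. Both partners are concentrated in the same compartments during export, and a freeze-thaw lysate includes those internal pools. This could give the N-terminal construct some signal above untransfected cells. With equal expression and secretion, though, chance encounters should be similar for both constructs, and your mismatched pairs estimate that background provided they also enter the secretory pathway. Two detergent-free freeze-thaw cycles are unlikely to destroy binding outright or to favour the truncated protein.

On your supposition, full-length TIMP-1 should give clearly more light with CD63, while the N-terminal domain alone should fall to or near the mismatched-pair level. Use that level as the baseline for judging loss of binding, and keep the interval from coelenterazine addition to reading constant, since Gaussia light decays quickly. The difference will report C-terminal-dependent association across the whole cell, although it won't give an affinity ratio or locate the interaction at the surface.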